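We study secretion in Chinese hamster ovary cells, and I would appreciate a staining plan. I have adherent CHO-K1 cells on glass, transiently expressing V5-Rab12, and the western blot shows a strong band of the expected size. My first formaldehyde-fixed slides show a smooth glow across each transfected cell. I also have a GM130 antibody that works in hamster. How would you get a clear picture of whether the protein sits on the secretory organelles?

The change that matters most is to wash out the cytosol before you fix. Strongly expressed Rab12 leaves plenty of soluble protein, and that glow may be covering a Golgi pool. Formaldehyde anchors it beyond the reach of any later detergent, and putting V5 on the other end will not clear it. A short exposure to digitonin perforates the cell surface, which is rich in cholesterol, while leaving organelles mostly intact.

Start roughly 24 hours after transfection. Have two solutions cold: a working buffer with 20 mM HEPES at pH 7.2, 110 mM potassium acetate and 2 mM magnesium acetate, and the same mixture at five times the strength.

Pipetting slowly against the well wall, rinse the live cells twice with working buffer. Cover them with working buffer plus 40 µg/mL digitonin, and keep them on ice for 5 minutes. Rinse once, give them 5 minutes in the strong buffer, and return to working buffer for a last rinse.

You can now fix, using 4% paraformaldehyde for 15 minutes. Rinse with PBS and block for half an hour in PBS with 0.2 M glycine, 0.1% Triton X-100 and 2.5% fetal bovine serum. Stain for V5 and GM130, then add your usual secondaries.

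Treat the first run as a test, since labs differ in how well this works and the settings come from qualitative observations in HeLa. Carry along one unextracted coverslip, one untransfected and one expressing plain GFP. You want GFP gone from the cytoplasm, GM130 looking normal, and V5 only in transfected cells. Raise the digitonin dose or time if GFP stays, and lower it if cells lift or the Golgi deforms. The salty soak has no separately established benefit, so substitute working buffer if you lose V5.

Report any Golgi signal as extraction-resistant Rab12, bearing in mind that it does not exclude other locations.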